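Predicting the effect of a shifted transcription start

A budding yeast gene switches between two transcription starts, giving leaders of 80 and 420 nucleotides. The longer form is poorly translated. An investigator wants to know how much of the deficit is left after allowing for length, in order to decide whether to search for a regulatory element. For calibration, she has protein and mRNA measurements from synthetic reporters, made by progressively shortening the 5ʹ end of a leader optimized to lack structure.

The leftover deficit is only as reliable as the calibration. Sequences optimized to avoid pairing can be rich in short cytosine-rich motifs reported to repress initiation, and the longer standards inherit more of them. Standards shortened from the cap may also recruit ribosomes differently. Such a curve can overstate the cost of length severalfold, explaining away the very regulation the investigator hopes to find.

Sound standards share roughly their first 45 nucleotides and their start codon context, and differ only in between. They exclude known repressive motifs and upstream start codons everywhere, including fixed ends and junctions. Where no motif list is available, forbidding adjacent cytosines removes both implicated motifs, although the shortcut is untested. Both precautions are needed because their relative importance is unresolved.

Under these constraints, evolve the longest standard by mutation and selection until it is nearly unpaired, rewarding diverse short subsequences. Obtain pairing probabilities from a partition function over the full mRNA, and repeat the calculation for each shorter standard. List composition, motif counts and mildly enhancing adenine-rich tracts by length. Check for quirks with an independent design at one length, and for scanning with a stable hairpin far from the cap.

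Confirm transcript starts and plot protein per mRNA. Expect a decline of about twofold between 50 and 500 nucleotides. A much steeper decline, a plateau or a rebound calls for a motif search and replacement of suspect segments at unchanged length.

Only then divide the gene's fold deficit by the standards' fold deficit between 80 and 420 nucleotides. If the gene's deficit were sixfold, a twofold allowance would leave threefold to explain, whereas an inflated sixfold allowance would leave nothing.

Treat the quotient as a guide. The twofold expectation derives from one reporter under normal growth, and natural leaders may fold. The remainder could reflect structure, upstream start codons or the different cap end, and can be examined by replacing parts of the natural leader at constant length.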